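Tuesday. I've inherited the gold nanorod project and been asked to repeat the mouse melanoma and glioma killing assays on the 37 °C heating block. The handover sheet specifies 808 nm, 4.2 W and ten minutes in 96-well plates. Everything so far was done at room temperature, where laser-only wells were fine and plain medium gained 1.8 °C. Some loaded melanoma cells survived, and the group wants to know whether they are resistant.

My first instinct is that 37 plus 1.8 is under 39, so the thermal dose is negligible. But that only describes the medium around the probe. The monolayer could be hotter, and I'm about to remove some 15 °C of cushion. Tolerance can fall three- to fivefold with this move. I should assume 4.2 W will wreck the controls and budget for something around 1 W.

I can't be sure of the mechanism or that the factor transfers to our rig, so the first plates get no nanorods. I'll run both lines on the block at 0, 0.4, 0.8, 1.2, 1.6 and 2 W, keeping the final volume and timing. Dark wells get equal time on the block and serve as my denominator for blank-corrected metabolic signal at 24 hours. I want counts alongside the death stain in case cells simply disappear.

I'll stay below wherever the touchier line starts slipping, with at least 90% viability over three runs. Then I'll compare untreated, laser, rods and both. The resistance question can wait until then, since those survivors may vanish with a warm start.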